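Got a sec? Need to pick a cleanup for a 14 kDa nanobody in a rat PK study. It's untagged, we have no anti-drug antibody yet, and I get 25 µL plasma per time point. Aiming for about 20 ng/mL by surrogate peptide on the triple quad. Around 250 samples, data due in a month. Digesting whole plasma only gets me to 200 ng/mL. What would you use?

I'd use a commercial anti-VHH antibody on magnetic beads. These recognise the nanobody framework, so you need no tag or custom reagent, and capture is your likeliest route to tenfold better sensitivity. Binding varies, especially with humanised nanobodies, so order two and test them straight away.

Start with 10 µL plasma, leaving enough for a repeat, diluted to 100 µL in PBS. Add 1 to 2 µg biotinylated antibody on streptavidin beads and mix for an hour. Wash twice with PBS and once with ammonium bicarbonate, then heat with reductant, alkylate and digest on the beads with your heavy peptide. At 20 ng/mL you have about 14 fmol, so inject as much as you can. The study fits on about four plates with standards and QCs. Dilute early time points in blank plasma to avoid saturating the beads.

While waiting, try precipitating spiked plasma with 50, 60 and 70% acetonitrile, with and without 1% formic acid, then drying and digesting the supernatants. For this, dilute the plasma in water rather than PBS, since added salt can bring small proteins down at the roughly 60% needed to clear albumin. The nanobody may precipitate anyway, so compare spikes added before and after extraction. If that reaches 20 ng/mL, use it, as it's cheaper. Mixed-mode cation exchange on the digest can close a remaining gap with either approach.

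Commit by day ten, requiring accuracy and precision within 25% at 20 ng/mL in six individual rat plasmas.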